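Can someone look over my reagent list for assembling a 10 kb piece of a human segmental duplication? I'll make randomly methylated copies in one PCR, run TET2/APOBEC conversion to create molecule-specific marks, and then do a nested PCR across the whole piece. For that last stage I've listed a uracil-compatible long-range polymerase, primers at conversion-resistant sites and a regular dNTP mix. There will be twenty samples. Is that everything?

Add 5-methyl-dCTP to the list for the last stage, and buy dNTPs separately so you can adjust the dCTP. Regular mix looks sufficient because conversion has already fixed the marks. In practice, 10 kb converted templates produce little or no amplicon with it, and amplify efficiently when the methylated nucleotide is there too. It pairs with G like normal cytosine, so it won't scramble your marks. Make sure your polymerase accepts it.

This comes from one locus, where it was noticed in passing, and there is no known explanation or reliable figure for the gain. Spend one converted sample on a check before doing all twenty. Put half into regular mix and half into a mix with some dCTP replaced by 5-methyl-dCTP. You could begin at 1:1, though the best proportion after conversion hasn't been worked out. Use the same total cytosine nucleotide, magnesium and cycling, then compare the 10 kb bands.

Don't declare the DNA damaged just because the regular tube is blank. If both are blank, look at the template, primers and enzyme. Otherwise, use the additive for the batch if it wins, and regular mix if it doesn't.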